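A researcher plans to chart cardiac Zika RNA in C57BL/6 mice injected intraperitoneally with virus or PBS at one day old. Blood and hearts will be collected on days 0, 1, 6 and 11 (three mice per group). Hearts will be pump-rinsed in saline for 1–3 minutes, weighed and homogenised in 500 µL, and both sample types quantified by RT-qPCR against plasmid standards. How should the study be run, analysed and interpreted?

Run the study as a terminal time course with paired blood and heart samples from each pup. Heart RNA that rises after day 1, particularly while blood levels plateau or fall, supports infection of cardiac tissue.

Sample several litters at each time, house PBS pups separately, and define whether day 0 precedes injection. Keep rinsing consistent, and include extraction blanks, no-template controls and an RNA spike to check recovery and inhibition. Correct for the fraction of the 500 µL homogenate assayed, then report copies per gram of heart and per millilitre of blood. Plot individual log values with geometric means and the quantification limit. Three mice per group can reveal large trends but not subtle differences, and plasmid standards give copy equivalents because they omit reverse transcription.

Leftover blood is unlikely to explain a substantial cardiac signal, and the paired samples let you bound its contribution. Even if blood made up a generous 10% of the rinsed heart, it would supply copies per gram equal to only about a tenth of the blood's copies per millilitre. Heart values near or above blood values therefore cannot be carryover. Only a weak signal during high viraemia would be ambiguous.

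Newborn mice have immature antiviral defences, so accumulation by days 6 and 11 is plausible, while PBS controls should stay negative. The resulting curve describes cardiac viral RNA burden, with infectivity and the cell types involved requiring separate assays.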